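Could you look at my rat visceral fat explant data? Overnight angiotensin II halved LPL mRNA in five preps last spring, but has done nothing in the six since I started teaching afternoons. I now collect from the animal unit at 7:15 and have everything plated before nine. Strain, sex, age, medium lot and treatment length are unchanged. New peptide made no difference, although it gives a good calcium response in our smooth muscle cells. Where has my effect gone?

The likeliest explanation is the change in collection time, assuming you collected later in the day last spring. Perirenal fat from fed male rats can respond to angiotensin II when taken around the middle or end of the light phase, yet fail to when taken at lights-on, even after overnight treatment. The probable reason is that phospholipase C β4 (PLCβ4), which relays the signal that lowers LPL, is low at lights-on and peaks hours later. Fasting lowers it too. The calcium response makes bad peptide unlikely.

Ask the unit about lights-on time and any changes in diet or housing. Then collect about six hours after lights-on (13:00 for a 07:00 start), with chow available until euthanasia, including in transport cages. Later in the light phase is probably fine, but I wouldn't count on mid-morning.

The exact window is uncertain, especially for other depots or females, so collect at 7:15 and at the later time on the same teaching-free days, or with a colleague's help. Use three or four rats per time, each supplying vehicle and treated wells, and keep the delay to plating equal. Include 1 µM angiotensin II as a reference. Record stomach contents and blood glucose, and freeze a piece of fat at dissection. Compare ΔΔCq between times, with the rat as the replicate.

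Meanwhile, compare vehicle LPL and reference gene Cq values between the two series, ideally rerunning stored cDNA on one plate. Lower control LPL now would suggest there is little left to suppress, while an unchanged or higher baseline would suggest lost responsiveness. If the spring samples no longer show the halving, look at the qPCR.

If the effect returns, either keep that slot or house rats on a shifted light cycle, with lights on around 01:00, allowing about two weeks to adjust. Plating early and treating at the old hour is a cheap extra arm, though it adds recovery time as a variable and the tissue may not become responsive in culture.

If neither time works, blot the frozen fat for PLCβ4 and try 10 to 100 nM phorbol myristate acetate, which bypasses it and should lower LPL if the downstream pathway works. Check for changed serum, BSA, insulin or dexamethasone, then run a concentration series with 6-hour and overnight harvests, since fat degrades angiotensin II. Keep the six negative preps, because a real dependence on time of day would be worth reporting.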